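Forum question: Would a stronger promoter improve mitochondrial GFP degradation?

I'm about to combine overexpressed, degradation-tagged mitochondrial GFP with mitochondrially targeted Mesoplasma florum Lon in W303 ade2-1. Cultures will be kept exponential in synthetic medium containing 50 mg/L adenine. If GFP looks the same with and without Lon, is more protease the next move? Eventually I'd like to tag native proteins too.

Best answer: Move the cells into low adenine before you measure. W303 ade2-1 can't make its own, and Lon produces visible loss of this reporter only after adenine becomes limiting. Unchanged GFP in your planned medium is what a working system looks like, so it gives you no reason to change promoters.

Take cultures at OD600 1.2–1.5, wash away the old medium, and resuspend to approximately OD600 3 in minimal medium with 0–2 mg/L adenine and 1% glucose. Give them at least 2–3 hours. Carry no-Lon and untagged strains through the same steps and harvest them together, because GFP without the tag gains brightness.

Don't assume that high adenine will protect native proteins, since a low-abundance target might disappear before you withdraw anything. For each target, split cultures with and without Lon into 50 and 2 mg/L adenine at matched glucose, and compare mitochondrial levels about four hours later. Use withdrawal as a timer if loss occurs only at 2 mg/L.

For the GFP test, keep your promoter and change the medium.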